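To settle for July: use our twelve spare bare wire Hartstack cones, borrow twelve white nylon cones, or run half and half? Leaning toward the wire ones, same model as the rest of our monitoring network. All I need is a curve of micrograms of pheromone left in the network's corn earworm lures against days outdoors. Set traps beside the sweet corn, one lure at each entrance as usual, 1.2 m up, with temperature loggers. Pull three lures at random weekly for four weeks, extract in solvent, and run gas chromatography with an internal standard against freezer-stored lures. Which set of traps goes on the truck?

Follow one lure out of the freezer. It rides to the field, gets clipped at the mouth of a cone, and hangs there for one to four weeks. Pheromone diffuses to its surface and leaves, faster on hot afternoons and slower at night, while light and oxygen may degrade some of what remains. The trap matters only through the shade, airflow, rain and heat it gives that lure.

Bare metal in July might seem a worry, but open mesh sheds heat readily, and the lure hangs in moving air at the entrance. More to the point, whatever warming or shading a wire cone causes also happens to every lure in your network, so it belongs in your curve. White nylon might give a slightly different exposure, which would describe a trap you don't use. Splitting the set would leave one or two lures per trap type at each pull, too few to estimate a difference you haven't asked about.

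Then the moths arrive. The two designs can catch different numbers, and neighbouring traps can compete for males, but you aren't measuring catch. The males move up into the collecting top, away from the lure, and brief contact should remove very little compared with days of evaporation. Vapour from the next trap is far too dilute to reload it. One end of the row may be more sheltered by the corn, but pulling at random keeps position from being systematically tied to age, and the loggers record the temperatures under which the curve applies.

Finally, the lure comes down and travels back for extraction. An ordinary trip is short beside a week outdoors, the internal standard handles variation in volume and injection, and the freezer lures supply the starting load. Three lures on each of four dates uses exactly the twelve traps you own, so borrowing gains you nothing there either.

Put the twelve wire Hartstacks on the truck and run it as you've planned.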